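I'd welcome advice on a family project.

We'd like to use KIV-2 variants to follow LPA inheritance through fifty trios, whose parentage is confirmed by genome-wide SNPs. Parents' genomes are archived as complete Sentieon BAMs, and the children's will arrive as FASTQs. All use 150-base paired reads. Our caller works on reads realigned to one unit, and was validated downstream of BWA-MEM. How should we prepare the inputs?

Reply:

Misattributed parentage is the first fear in trios, but your SNPs have excluded it.

Look instead at the fact that half your material comes already sorted. Whatever allocates ambiguous observations to categories also determines the contents of any category you later pull out, so two allocators can make the same thing look different.

The parents' reads have been shared out between KIV-2 and its sister kringles by an unvalidated pipeline. A parental variant whose reads went elsewhere would seem new in the child, while one created by intruding reads would seem untransmitted. Either could make you trace the wrong allele.

Bring both generations to the same starting point, because putting extracted reads onto a common unit doesn't wipe out their mapping history, even with nominally equivalent aligners. Group each parental BAM in its entirety by read name and convert it to paired FASTQ. Map all 150 people to the whole genome with the BWA version, options and reference from your validation, and extract the repeat from those new alignments.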